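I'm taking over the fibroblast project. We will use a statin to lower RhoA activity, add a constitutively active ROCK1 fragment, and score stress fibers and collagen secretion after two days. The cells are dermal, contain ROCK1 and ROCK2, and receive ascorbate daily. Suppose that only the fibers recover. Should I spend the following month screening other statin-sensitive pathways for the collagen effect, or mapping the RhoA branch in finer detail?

The screen assumes that restoring one kinase has tested everything at that level of the pathway. Yet an upstream block reaches all the related kinases beneath it, and close relatives needn't be interchangeable. A job belonging to the one left inactive can stay undone, however convincingly another job is rescued.

With RhoA suppressed, both ROCKs lose input, and ROCK2 gets no replacement. Recovered fibers would show that the fragment does ROCK1's work. I have no proof that collagen needs ROCK2 here, and statins certainly have other effects, but I could spend a month searching elsewhere after wrongly crossing ROCK off.

I'll stay with the RhoA branch, because specialization between isoforms needs testing before I invoke another pathway. That means separate ROCK1 and ROCK2 siRNAs, each checked against both proteins, with fibers and collagen scored in parallel. If neither has an effect, I'll combine them. Two unrelated ROCK inhibitors, without statin, will test the family as a whole. For the common regulator, RhoA depletion should imitate the statin if this route is responsible.

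Should collagen track RhoA, both inhibitors and ROCK2, I'll try active ROCK2 during statin treatment. I'll turn to the screen if verified inhibition of both kinases leaves collagen alone, or restoring both still fails.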